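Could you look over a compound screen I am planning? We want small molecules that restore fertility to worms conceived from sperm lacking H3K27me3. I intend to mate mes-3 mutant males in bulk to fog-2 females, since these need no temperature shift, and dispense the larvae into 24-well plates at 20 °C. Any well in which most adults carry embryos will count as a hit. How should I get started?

Start by switching to mes-3/+; fem-2(ts) mothers, because the sterility you hope to suppress reportedly requires both mutations. With fog-2, even untreated wells might look like hits.

Feminize the mothers at 24 °C, beginning with their parents as L4s, then do the mating and screening at 15 °C. Before adding compounds, confirm that solvent-only wells are largely sterile, heterozygotes included, and that marked-sperm controls are fertile. If both are fertile, check maternal genotype and temperatures before suspecting zygotic compensation. Evidence on substitutes is scant, so validate each shortcut separately against this cross.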